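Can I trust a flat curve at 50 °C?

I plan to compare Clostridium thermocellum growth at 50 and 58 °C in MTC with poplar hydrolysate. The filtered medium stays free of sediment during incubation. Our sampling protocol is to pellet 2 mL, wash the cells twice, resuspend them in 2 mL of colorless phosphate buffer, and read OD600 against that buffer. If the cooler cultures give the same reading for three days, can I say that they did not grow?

Zero the instrument on the same buffer that you use to resuspend the cells, just as you propose. A blank has to match the liquid surrounding the cells when they are read, and yours does. You can take a flat curve at face value.

The trouble with poplar hydrolysate arises when a whole culture is read against uninoculated medium. C. thermocellum can make that medium pale enough for the culture to read below its blank, an effect known from negative readings and fading noticed by eye instead of from color measurements. Since a low optical density is roughly the sum of scattering and dissolved absorbance, the lost color can cancel the signal from new cells. People using that arrangement need to compare supernatants before calling a flat trace no growth.

Your washes remove the medium before anything reaches the cuvette. It makes no difference whether cells break down the colored compounds or whether pH or redox changes alter the hydrolysate or resazurin. All that liquid is poured away, and every sample is read in the same colorless buffer. What changes between your readings is the amount of suspended cell material.

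Run the protocol as written:

1. Mix each culture and withdraw 2 mL, beginning immediately after inoculation.
2. Centrifuge the sample to pellet the cells, and discard the medium.
3. Wash the pellet twice in phosphate buffer.
4. Resuspend it evenly in 2 mL of buffer, which restores the original cell concentration.
5. Zero at 600 nm on that buffer and read the suspension.
6. Repeat at each time point for both temperatures, and plot each culture's readings against time.

Score a sustained increase over the inoculation value as growth. If the 50 °C cultures remain at their starting value, report that they showed no detectable growth in this medium over three days.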